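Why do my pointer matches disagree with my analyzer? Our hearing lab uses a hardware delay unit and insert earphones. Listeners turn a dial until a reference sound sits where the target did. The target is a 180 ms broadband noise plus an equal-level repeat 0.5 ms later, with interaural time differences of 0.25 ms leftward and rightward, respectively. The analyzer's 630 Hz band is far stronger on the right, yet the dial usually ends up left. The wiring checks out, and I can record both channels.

Leftward matches are what you should expect. Using a dial and inserts leaves the underlying interference unchanged, and your analyzer band happens to sit on a left-ear notch.

Start by widening the display, which matters more than anything else. For repeat delay D and interaural difference T, the gains at frequency f are 2|cos(πf(D+T))| on the left and 2|cos(πf(D−T))| on the right. The left cancels near 667 Hz but is stronger near 1,333 Hz, and the advantage keeps trading places higher up. Such conflicting level cues appear to move a broadband image very little. Set your unit to 0.25 ms, however, and the right ear is never weaker, so matches should cross to the repeat's side.

The leftward pull continues through the overlap, even though averaged phase shows no preference. Within an auditory band, timing tends to indicate the original as the envelope swells and the repeat as it fades. Listeners may give the swells more weight.

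To estimate this, record about 100 fresh targets and run both channels through a 0.2–1.5 kHz gammatone bank. Get envelopes and phases by Hilbert transform, then turn interaural phase differences into times by dividing by 2πf. Differentiate each envelope and standardize the result by its own overlap mean and standard deviation, giving z for each ear and band. Multiply the left and right values of 1/(1+exp(−z)). Use those products to weight a histogram of time differences over the complete target, average across bands and recordings, and examine its shift and skew.

Without weights, the overlap histogram should sit near zero. With two independent noise generators, weighting should not move it. Have listeners match that version too, and subtract those settings from your existing ones to estimate the overlap's effect.

The weighting account remains unproven, so calibrate it against your pointer before predicting positions.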